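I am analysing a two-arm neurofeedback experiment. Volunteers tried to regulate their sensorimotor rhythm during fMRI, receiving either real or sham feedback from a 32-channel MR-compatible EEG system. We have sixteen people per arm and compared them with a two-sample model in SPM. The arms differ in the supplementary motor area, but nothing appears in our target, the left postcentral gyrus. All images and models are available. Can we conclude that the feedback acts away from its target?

That conclusion has to wait until you know whether the target entered the comparison. The EEG system delivering your feedback can also reduce local image intensity, probably through its cabling. Unless told otherwise, SPM analyses a voxel only if it stays above 80% of the global mean throughout the scan. Your two-sample model then needs that voxel from all 32 volunteers, so one darkened scan in either arm can erase the target. A more liberal statistical threshold or a regional analysis of the present contrasts cannot supply missing estimates.

Give priority to the diagnosis. View the group mask and each volunteer's mask against the anatomy, and record what proportion of the target survives. Examine every mean functional image for dim areas, noting whether they line up with the holes and where the cables lay. If both intensity and coverage are sound, leave the images alone.

If cortex with remaining signal was cut out, repair the spatially normalised, smoothed data as follows.

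1. Average each volunteer's volumes to make M.
2. Average M over all volunteers to make G.
3. Compute C = G / M at each voxel, protecting against division by values near zero.
4. Multiply each volunteer's whole series by their own C.
5. Repeat the first-level fits and the comparison between arms, and verify that the masks now contain the target.

This cannot undo a loss that all volunteers share. Should gaps persist, reduce the masking threshold and specify a brain mask explicitly.

The correction rests on limited evidence, so regress the target estimates on regional attenuation, 1 − M / G. Dependence suggests that the equipment is still shaping your result, and a null finding offers only modest comfort at this sample size. Multiplication also leaves temporal signal-to-noise unchanged, so compare the target's ratio with that of the right postcentral gyrus. With usable signal, report the difference between arms and its confidence interval. Otherwise, state that the effect at the target could not be assessed.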